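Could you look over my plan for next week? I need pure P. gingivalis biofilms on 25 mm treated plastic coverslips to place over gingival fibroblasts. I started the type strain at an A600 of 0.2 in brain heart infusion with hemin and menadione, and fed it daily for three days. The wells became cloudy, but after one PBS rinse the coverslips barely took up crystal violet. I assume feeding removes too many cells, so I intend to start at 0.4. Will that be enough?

I would go down to 0.01 first. Your cloudy wells suggest that the bacteria grew but did not attach, and on bare plastic a heavy P. gingivalis inoculum can give less biofilm, or none. A start at 0.01 tolerates daily feeding.

Pre-reduce your medium for at least 48 hours. Wash a two-day culture once in PBS, resuspend it in that medium and read the A600. The volume to use is 0.01 times your final volume divided by that reading, so a stock at 0.5 needs 0.4 mL made up to 20 mL. Incubate anaerobically for 72 hours, exchange about three-quarters of the medium each day, and finish with one gentle PBS rinse.

The density effect has not been quantified and its cause is unknown, so run 0.003, 0.01, 0.03, 0.1 and 0.3 side by side from three independent cultures. Keep whichever retains the most crystal violet after you subtract a medium-only coverslip. If any wells stay clear and their coverslips are bare, check viability and anaerobiosis.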